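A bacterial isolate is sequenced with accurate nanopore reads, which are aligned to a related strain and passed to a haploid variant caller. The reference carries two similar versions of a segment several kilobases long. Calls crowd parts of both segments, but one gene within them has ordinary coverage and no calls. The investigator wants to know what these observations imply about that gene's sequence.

The crowded calls lie inside a long repeat, so some reads may fit the wrong reference copy better than their own.

Suppose each copy yields depth D. Copy A carries a SNP, while B has the reference base at the corresponding position. Let a fraction p of A's reads align to B, and a fraction q of B's align to A. Ignoring sequencing error, the pileup at A obeys:

depth = D(1 − p + q)

variant fraction = (1 − p)/(1 − p + q).

If p = q = 0.5, depth remains D while the variant fraction falls to one half. Haploid Clair3 may then report nothing. D cancels from the fraction, so deeper sequencing cannot repair it.

The remedy is to make q zero. Look for mixed base counts, then rebuild each copy from reads anchored in unique flanks, or from a spanning assembly. Require the mixtures to vanish before comparing each consensus with the reference. Also run Medaka, although evidence for its advantage is thin. Until copy-specific support exists, the gene remains unresolved.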